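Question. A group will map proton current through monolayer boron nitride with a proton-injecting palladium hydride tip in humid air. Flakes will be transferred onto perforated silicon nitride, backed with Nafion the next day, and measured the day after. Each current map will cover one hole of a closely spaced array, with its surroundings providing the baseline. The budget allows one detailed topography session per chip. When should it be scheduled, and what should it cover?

Model answer. The baseline will come from a permeable layer whose support has exits close by. In any such assembly, hollows beneath the layer may join apparently isolated places to those exits. Which places are truly inactive then depends on the layer's final shape, including its shape outside the measured area.

Here the hollows would lie under wrinkles, some created by the Nafion coating, and the exits are the holes. An image taken straight after transfer would miss the later wrinkles, while a tightly framed one would miss where they lead. The group could end up with an inflated baseline, or label real transport as damage.

With a droplet probe, supported boron nitride can pass current along wrinkles connected to a polymer-backed hole, probably through water in the cavity. This rests on little evidence, and whether a solid tip detects the same thing needs checking. The session should therefore come after coating, and should record height and adhesion over the target hole and its neighbours, finely enough to resolve ridges tens of nanometres wide. The group should draw its baseline from flat supported regions away from ridges and rims, and histogram log current for supported wrinkles separately. Channel transport should appear as activity following a ridge to a hole, whereas unconnected activity calls for a search for leaks.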